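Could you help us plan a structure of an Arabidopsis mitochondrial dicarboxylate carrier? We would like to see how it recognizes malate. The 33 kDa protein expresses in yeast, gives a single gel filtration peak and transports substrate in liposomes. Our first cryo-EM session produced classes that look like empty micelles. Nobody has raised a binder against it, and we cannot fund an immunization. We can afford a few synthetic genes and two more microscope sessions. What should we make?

Make a chimera that an existing nanobody can grip. Inserting BRIL would add mass, but its junctions may flex enough to smear your helices.

1. Take the nanobody-bound structure of uncoupling protein 1, which shares your fold. The epitope lies between transmembrane helices 4 and 5.
2. Verify that your corresponding loop has a similar length, varies among plant orthologs and tolerates substitutions. If transport depends on it, fall back on BRIL.
3. Overlay the structures and transplant the entire epitope segment, about 20 residues, joining at matching backbone positions in register and without linkers.
4. Match neighboring residues that brace the loop or contact the nanobody to the donor.
5. Adapt the nanobody for the universal Fab, NabFab, by copying Fab-contacting framework positions from TC-Nb4 while retaining its antigen contacts.
6. Confirm coelution of chimera, nanobody, NabFab and the anti-Fab elbow nanobody. Undecyl maltoside is a sensible starting detergent.

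Transfer to plant carriers is untested, so compare yield and malate uptake with wild type. Spend your first session judging detail in the carrier's helices, and treat the transplanted loop as non-native.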